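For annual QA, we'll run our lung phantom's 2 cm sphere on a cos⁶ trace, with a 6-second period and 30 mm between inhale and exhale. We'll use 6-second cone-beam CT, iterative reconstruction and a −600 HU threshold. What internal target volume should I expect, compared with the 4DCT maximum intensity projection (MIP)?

Start with how the time is shared out: a long stay at one end, and a quick trip to the other. Anything present for only a sliver of a rotation enters too few projections to form a solid image. Your sphere's trip to inhale will mostly vanish, so the contour will come out small, and could be mistaken for a scanner fault.

Expect about 5 cc, against a MIP approaching 13.6 cc. Your amplitude is 15 mm from center. Although this target matches the MIP up to 10 mm, by 15 mm it has dropped abruptly to roughly 1.2 times its static volume, about 40% of the MIP, and it stays there as travel grows. Changing the reconstruction algorithm won't rescue it.

Add a 60-second scan, which should land within 1 cc of the MIP, and record that as your envelope.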